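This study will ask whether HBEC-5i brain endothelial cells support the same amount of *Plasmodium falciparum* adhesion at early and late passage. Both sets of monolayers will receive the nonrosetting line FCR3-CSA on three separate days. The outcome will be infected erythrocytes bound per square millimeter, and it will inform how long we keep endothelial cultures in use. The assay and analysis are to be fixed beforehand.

The standard assay gives mature trophozoites one hour on endothelium, and its weakness is that it can miss adhesion by a rosetting line. IT/R29 looks nearly negative that way, yet binds HBEC-5i around eight times as much after overnight coculture from rings with a gravity wash. That benefit is not uniform across laboratories, so anyone using a rosetting line should compare the two starts locally. FCR3-CSA, however, does not rosette. It binds strongly within an hour and gains nothing clear from a ring start, so we will proceed as follows.

1. We will grow early- and late-passage cells in eight-well chamber slides to matched confluence above 70%, so that differences in coverage do not distort the counts.
2. Each day, we will prepare one suspension of mature trophozoites and give equal volumes to duplicate wells of each passage group. A nonbinding control will define background.
3. We will incubate the slides for one hour at 37°C.
4. We will remove the chambers and support the slides face down on tube lids for 30 minutes, each in a 90-mm dish with 10 ml of warm, bicarbonate-free RPMI at pH 7.2.
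5. After fixation and staining, a reader unaware of passage number will count ten fields per well and divide the total by the area examined.
6. We will accept a run if the nonbinding control clears and the early-passage wells, which serve as the positive control, bind well above it.
7. We will average duplicate wells and calculate the ratio of late- to early-passage binding for each day. We will report all three ratios and their geometric mean with a confidence interval, treating days as the independent replicates.

A consistently reduced ratio will be read as poorer support for FCR3-CSA adhesion at late passage. All runs will use the one-hour trophozoite assay.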